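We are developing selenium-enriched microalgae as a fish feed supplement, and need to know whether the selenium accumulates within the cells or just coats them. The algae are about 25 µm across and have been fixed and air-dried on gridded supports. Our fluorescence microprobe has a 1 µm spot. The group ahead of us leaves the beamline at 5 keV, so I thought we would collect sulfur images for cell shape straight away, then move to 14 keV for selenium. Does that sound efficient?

It is worth paying for one extra energy change. Go up to 14 keV, image selenium in every chosen alga, and only then come back down for sulfur.

A 5 keV raster can make even preserved, dry cells smaller. A selenium coating would follow the retreating surface, and against a shape recorded earlier it could pass for the accumulation you hope to find. Matching the grid between images only removes displacement of the whole support.

Reports of this shrinkage are mixed, and your algae may behave differently from other cells. Raster an unwanted one twice at 5 keV and see whether its width changes. Do your focusing on unwanted cells as well.

For the real specimens, take light micrographs at the start and end, and store each pixel's spectrum. Native elements in the selenium scan may give you the shape without further exposure. If you do need sulfur, scan as briefly as a clear border permits. Then fit, align on the grid, and check that border against the earlier zinc signal. Beyond about 1 µm of mismatch, use less dose or draw the border from zinc or the opening micrograph.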